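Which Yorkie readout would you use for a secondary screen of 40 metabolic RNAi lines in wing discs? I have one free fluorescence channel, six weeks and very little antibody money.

I'd use ex-lacZ with the inexpensive DSHB anti-beta-galactosidase 40-1a. It's a well-established readout and works in whichever channel you have free. Yorkie staining costs more, and localization is hard to score across 40 lines. It can also mislead, since low TOR can make pouch Yorkie more nuclear while its output falls.

1. In week one, expand a stock carrying ex-lacZ and a marked en-GAL4 or hh-GAL4. Borrow one if possible, because building it would take most of your six weeks. Test the antibody at about 1:50 for supernatant.
2. In weeks two to four, run two staggered batches of 20 crosses at 25°C. Include a neutral RNAi, wts or hpo RNAi, and yki RNAi each time.
3. Stain in 50 to 100 microliters and image eight to ten discs per line. Score the posterior to anterior intensity ratio in the pouch, along with compartment size.
4. Use the remaining time to retest hits with an independent RNAi and diap1-lacZ, ordering those stocks early. Retest negatives with small compartments at 29°C, since ex-lacZ can miss mild TOR inhibition.

If your free channel is green and you can get the diap1-GFP transcriptional reporter already combined with a driver, use that instead, since it needs no antibody. If you can't get either combined stock, cross the driver alone and stain for DIAP1, provided you can borrow the antibody. Confirm those hits with a transcriptional reporter, because high TOR can lower DIAP1 protein and bantam activity, apparently independently of Yorkie.

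Metabolic knockdowns can change protein synthesis or kill cells, so check DAPI for pyknotic nuclei and test hits against an unrelated lacZ reporter before calling them Yorkie regulators.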